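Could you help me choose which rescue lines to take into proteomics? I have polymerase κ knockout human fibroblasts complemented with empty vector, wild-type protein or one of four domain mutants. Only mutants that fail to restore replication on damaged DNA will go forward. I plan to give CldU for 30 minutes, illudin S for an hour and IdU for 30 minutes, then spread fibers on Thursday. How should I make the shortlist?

Change the timing first, by waiting about three hours between drug washout and IdU. The effect of illudin S on replication keeps developing after removal, probably because it must be reduced before it alkylates DNA. With immediate labeling, a nonfunctional construct could look like a rescue and miss your shortlist.

Give 25 µM CldU for 30 minutes, wash, and treat with 50 ng/ml illudin S for one hour. Wash again and leave the cells for three hours without drug or label. Then give 250 µM IdU for 30 minutes, wash with cold PBS and harvest.

Allowing for the lag matters more than having joined tracks. Measure each color separately, without pairing neighbors, and divide median IdU length by median CldU length. Every line needs an identically timed vehicle control, which should give about one.

Three hours is only a working interval, so pilot zero, one and three hours in your background. Take the shortest gap that clearly separates empty vector from wild-type rescue, then shortlist the mutants that resemble empty vector.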